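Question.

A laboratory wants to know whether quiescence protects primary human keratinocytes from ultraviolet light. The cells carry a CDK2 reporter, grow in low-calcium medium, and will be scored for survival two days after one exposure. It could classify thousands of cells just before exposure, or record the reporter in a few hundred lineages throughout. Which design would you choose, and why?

Model answer. The larger design assumes that cells sharing an initial label remain one kind of thing. When a category contains parts that respond differently, its average mutes the contrast of interest, however large the sample. In a rubber-hand illusion, for instance, using a wrong-sided hand reduces the feeling of owning it but largely spares the feeling of touch, and averaging the two ratings can hide the effect.

Here the doubtful category is "cycling". In a nontransformed epithelial line, stress pushes many such cells into quiescence, and they outlive those that continue. Whether ultraviolet light does this to keratinocytes needs measuring. If it does, thousands of cells will give a precise underestimate of protection.

I would choose continuous recording, because the state before exposure cannot show who became quiescent afterward. I would image every 12 minutes, from 24 hours before to 48 hours after exposure, and analyse already quiescent, converting and persistently cycling lineages separately. I would ignore reporter drops just before death and also compare survival from a fixed time after most conversions. Lastly, I would verify that p21-knockout keratinocytes fail to enter quiescence, and ask whether exposure harms them more than wild type, allowing for unexposed controls.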